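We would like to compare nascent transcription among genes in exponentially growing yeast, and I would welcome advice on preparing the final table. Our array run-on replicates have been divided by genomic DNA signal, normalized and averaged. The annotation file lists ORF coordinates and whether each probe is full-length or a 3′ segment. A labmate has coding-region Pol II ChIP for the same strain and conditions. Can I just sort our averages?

Subtract the difference between the run-on and ChIP length curves before sorting, and do it separately for each probe design. Genomic DNA accounts for probe differences, yet run-on values still sink with increasing ORF length more than ChIP values do. That surplus is best treated as an assay artifact that inflates short genes' ranks. One offset between designs cannot remove a continuous slope.

Using genes common to both datasets, convert each assay's log2 values to z-scores. Call the original run-on log2 mean m and its standard deviation s. Within each design, fit lowess against length L to obtain R(L) for run-on and C(L) for ChIP. A 20% span is a good start. Your table should contain:

corrected log2 rate = [run-on z − R(L) + C(L)] × s + m.

Replot these against length to verify that only ChIP's mild trend remains. We are assuming that trend is biological, and experience is limited to one yeast platform. If your R and C already overlap, your averages can stand.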